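When measuring individual differences in brain change in healthy, mostly older adults with longitudinal FreeSurfer, expect mean cortical thickness to be about as reliable as a typical region, or slightly more so. Choosing it because averaging should remove noise sacrifices regional detail for little gain and can leave a short study underpowered.

A likely explanation is that averaging shrinks true differences in people's slopes along with error, although scan-wide errors that survive averaging could also be responsible. Total cortical and subcortical volumes likewise gain little or nothing, whereas total cortical area and supratentorial volume capture change more reliably than most regions.

Use FreeSurfer's longitudinal stream, which improves reliability by about 0.25 on average over cross-sectional processing. Even then, across structural measures and designs with three to nine evenly spaced scans, expect reliability to average roughly 0.25 over two years, 0.5 over four, 0.7 over six and 0.8 over eight, and a little less with just three scans. An extra evenly spaced scan within the same period adds only about 0.02. Expect lower reliability for the hippocampus and entorhinal cortex in adults under sixty, whose slopes vary less.

Regional rankings transfer poorly between datasets, so calculate reliability for your candidate measures. For children, patients or other pipelines, do this with matching data before counting on any benefit from averaging. One way is to pool several comparable cohorts as follows.

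1. After adjusting for age, sex, cohort and scanner, estimate slope variance, S, from individual slopes in percent per year, using people with at least four scans over more than four years. Remaining noise inflates this estimate somewhat, while selective dropout can lower it.
2. Estimate error variance, E, as half the variance of percentage differences between separate-day rescans.
3. Assuming linear change and independent errors, reliability is S/(S + E/T), where T is the sum of squared deviations of scan times, in years, from their mean.

If you already have such long follow-up on your own participants, estimate E from the residuals around each person's line, subtracting two degrees of freedom per person, and S as slope variance minus average E/T. Then bootstrap the rank of mean thickness among regions on S/E, and favor it for reliability only if it stays near the top.

Above all, choose the measure that fits your biological question and get reliability from longer follow-up, aiming for six to eight years.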